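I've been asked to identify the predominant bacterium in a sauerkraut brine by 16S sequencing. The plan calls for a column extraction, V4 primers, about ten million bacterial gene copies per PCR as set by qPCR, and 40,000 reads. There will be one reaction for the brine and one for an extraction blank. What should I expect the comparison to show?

I'll have just one look at the background, and one look can miss things. Templates present at around a copy per reaction turn up in some tubes and not others, so a reagent contaminant can be missing from the blank and pass for a resident. To take a noticeable share of reads, though, it needs a sample with very little template of its own.

Here a stray copy competes with ten million. At 40,000 reads, that comes to 0.004 of a read, and even a thousand contaminating copies would give about four. Neither could approach first place.

So I expect a brine profile dominated by real fermenters, probably lactic acid bacteria, with reagent taxa scarce or undetectable. I'll run the two reactions as planned, look over the blank, and report the top taxon.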